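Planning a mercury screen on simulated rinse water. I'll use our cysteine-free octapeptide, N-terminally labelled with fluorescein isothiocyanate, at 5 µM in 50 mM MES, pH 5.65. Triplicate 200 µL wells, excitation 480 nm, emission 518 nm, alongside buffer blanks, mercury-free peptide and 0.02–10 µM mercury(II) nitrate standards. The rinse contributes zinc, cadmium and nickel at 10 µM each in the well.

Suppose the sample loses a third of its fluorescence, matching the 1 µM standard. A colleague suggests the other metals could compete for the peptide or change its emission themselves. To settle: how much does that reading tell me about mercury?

The absence of cysteine does not leave this probe without sulfur. Isothiocyanate labelling creates a thiourea beside the fluorescein, which gives mercury(II) a favourable binding site well placed for quenching. Much of the selectivity may therefore come from the linker.

To compete at tenfold excess, zinc, cadmium or nickel would need an affinity within roughly one or two orders of magnitude of mercury's. All three bind thiourea sulfur many orders of magnitude more weakly. They could bind elsewhere and alter emission, but the terminal amine is blocked, any histidines are largely protonated at pH 5.65, and isolated carboxylates capture little metal at 10 µM. Nickel is the most plausible quencher, yet it would have to occupy at least a third of the peptide to explain the signal, which is unlikely here.

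Acidity could also dim fluorescein. However, losing a third of the emission would require a drop of several tenths of a pH unit, or roughly 5–10 mM strong acid in this buffer. The metal salts cannot supply that, so it matters only if the rinse or standards carry substantial preservative acid.

The size of the response deserves a check too. At 1:1 binding, 1 µM mercury could quench at most 20% of a 5 µM probe. Mercury readily takes two sulfur ligands, however, allowing about 40%, and the standard shows the same loss as the sample. Reading against that calibration does not require 1:1 binding.

The reading is therefore good screening evidence for about 1 µM available mercury(II) in the well, to be multiplied by the dilution factor for the rinse, provided that standard lies on the sloping part of the curve. Zinc, cadmium and nickel are unlikely to have produced or appreciably masked it. Wells containing their mixture, with and without 1 µM mercury, would document that for the colleague.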